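Can a model match the data and still mislead you? Virologists infer how many genomes establish themselves in a leaf cell from the overlap of two fluorescent colours. Declare the colours equally common when they aren't, and the model reproduces the overlap perfectly by lowering the genome count.

Movement scientists often declare noise constant while people learn a new reach. Planning noise probably varies, so execution noise gets overstated, though the learning curve fits nicely. In each case, what we estimate covers for what we declared.

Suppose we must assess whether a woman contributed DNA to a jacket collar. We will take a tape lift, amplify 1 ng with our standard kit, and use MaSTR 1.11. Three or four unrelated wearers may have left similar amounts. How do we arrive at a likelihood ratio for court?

Our declaration, corresponding to equal colours or constant noise, is the number of wearers. Declare one too many, and the fit covers for us with a vague extra profile. Now you need a fact about MaSTR, albeit from limited evidence. Its higher-running Simple LR then exceeds 1 for non-contributors, probably by letting them change components from locus to locus. Its Overall LR stays below or near 1. Simple could link her to a jacket she never wore.

Choose by formula, because Simple is labelled "sub-source" and Overall "sub-sub-source". Overall holds her in one position throughout the profile, then averages over positions, which addresses whether she contributed at all. Report it by name, at both three and four contributors, and tell the court if the conclusion changes.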